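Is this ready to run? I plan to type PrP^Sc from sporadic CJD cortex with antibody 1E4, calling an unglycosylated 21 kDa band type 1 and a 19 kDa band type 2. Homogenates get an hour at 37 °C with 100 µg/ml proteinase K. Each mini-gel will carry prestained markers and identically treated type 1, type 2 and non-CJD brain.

Most people would question whether prestained markers are accurate to 2 kDa, but your reference brains let you compare positions directly.

The more interesting issue is that you identify a species by migration, which fails whenever something else travels to the same place. In capillary electrophoresis, for instance, free plasmid can move with lipid nanoparticles and pass for encapsulated DNA. With 1E4, digestion at only 5–10 µg/ml can make type 1 or protease-sensitive abnormal PrP show a 19 kDa band, probably because the antibody favours a short, easily digested fragment. Such a blot suggests type 2 while establishing no type.

That confusion requires the misleading material to survive digestion, and at your 100 µg/ml it is gone. You will already be reading the band that persists well above 25 µg/ml. Run the plan as written, read your controls as usual, and call 21 kDa type 1 and 19 kDa type 2.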